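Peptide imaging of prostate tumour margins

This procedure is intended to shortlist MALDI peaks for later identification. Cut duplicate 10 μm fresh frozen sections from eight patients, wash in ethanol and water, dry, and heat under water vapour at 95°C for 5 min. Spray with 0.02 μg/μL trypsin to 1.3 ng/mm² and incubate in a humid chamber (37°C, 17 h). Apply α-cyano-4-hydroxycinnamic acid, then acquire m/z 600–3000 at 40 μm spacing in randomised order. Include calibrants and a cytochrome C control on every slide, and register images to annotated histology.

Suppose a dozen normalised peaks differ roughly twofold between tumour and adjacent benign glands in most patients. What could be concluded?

The trypsin load is worth checking first. A square millimetre of this section holds roughly 1 μg of protein, giving an enzyme-to-protein ratio near 1:1000, well below that of a solution digest. However, many on-tissue protocols were developed for formalin-fixed material, where cross-links restrict access and help hold proteins in place. Your sections have no such cross-links. Ethanol precipitates their proteins in place, the washes remove salts and some lipid, and heating exposes cleavage sites while suppressing endogenous proteases. With 17 hours of incubation, abundant proteins should yield plenty of peptides, and low trypsin limits autolysis peaks. Incomplete digestion would have to differ about twofold between neighbouring regions, consistently across patients, to create your result. That is unlikely, although cytochrome C confirms only that the enzyme worked, not that tissue digestion was complete.

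Tissue composition matters more for interpretation. Benign glands have larger lumina and more intervening stroma than crowded tumour glands, and 40 μm pixels will mix these compartments. That could produce twofold differences through protein content or ion suppression. It would not invalidate a shortlist, and your registered histology can show whether each peak follows epithelium, stroma or secretions.

You could conclude that these dozen peaks are reasonable candidate peptide signals distinguishing tumour from adjacent benign tissue in these patients, which is what the procedure set out to find. Take them forward to MS/MS after collapsing isotopes and adducts and excluding matrix and trypsin peaks. They need not represent twelve proteins or twofold changes in protein abundance, and their value as margin markers remains to be validated.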